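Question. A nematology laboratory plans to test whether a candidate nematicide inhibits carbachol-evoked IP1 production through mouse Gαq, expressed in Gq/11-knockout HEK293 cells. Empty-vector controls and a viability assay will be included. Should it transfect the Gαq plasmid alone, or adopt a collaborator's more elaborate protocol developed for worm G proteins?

Model answer. Native Gq and G11 cannot confuse the result, because both are knocked out.

Relying on what host cells provide can be risky, since a protein that needs more support may appear wholly inactive. Nematode Gαq can behave that way, responding only when the chaperone RIC-8A and extra M3 receptor are added together. Experience is mixed, so those expressing it should verify the requirement.

However, although the compound is aimed at worms, the protein here is from mouse, and it needs neither addition. The cells' own M3 is sufficient. Transfect Gαq alone, wait 48 hours, and stimulate for 40 minutes in LiCl buffer. Choose a carbachol dose from the response curve, then titrate the compound against solvent controls.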